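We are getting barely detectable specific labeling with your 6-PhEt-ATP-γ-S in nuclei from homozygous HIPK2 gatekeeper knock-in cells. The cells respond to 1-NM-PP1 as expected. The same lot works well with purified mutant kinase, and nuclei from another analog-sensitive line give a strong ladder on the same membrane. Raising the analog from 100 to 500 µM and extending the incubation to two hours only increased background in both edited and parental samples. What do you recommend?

I would express additional tagged HIPK2-AS in your knock-in line. A knock-in can respond to 1-NM-PP1 yet label too weakly in nuclei for substrate mapping. HIPK2 is scarce and rapidly degraded, and its sites may also already carry ordinary phosphate. Your controls support both the analog and the detection, so return to 100 µM.

Keep expression modest and inducible, since HIPK2 can trigger apoptosis. Confirm the increase by blot, and check by immunoprecipitation that it binds a partner such as DCAF7. The gain is uncertain for HIPK2, so compare labeling with parental and knock-in nuclei, plus overexpressing nuclei given ordinary ATP. Look for a clearly stronger specific ladder and a known substrate.

Meanwhile, blot equal cell equivalents of whole cells, cytosol, washes and final nuclei for HIPK2, with parental cells alongside. If it disappears during isolation, reduce detergent and washing, or label digitonin-permeabilized cells. If it is low throughout, you can also try 10 µM MG132 for four hours, or doxorubicin if DNA damage suits your question. Either treatment can change the substrates you see.

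If labeling stays faint, immunoprecipitate HIPK2 from 1 to 2 mg of edited and parental extract and label on the beads with myelin basic protein, comparing the analog with ordinary ATP-γ-S. Mutant-specific labeling suggests that the nuclear signal is simply buried in background. In that case, try 100 to 200 µM ATP plus 1 to 3 mM GTP as competitors, and enrich thiophosphorylated products before detection. Weak mutant activity with both nucleotides, despite equal recovery, suggests an impaired enzyme.

You can also add your purified mutant kinase to nuclear extract. Extra kinase by either route can label nonphysiological targets, so validate candidate sites with 1-NM-PP1 in the original knock-in.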